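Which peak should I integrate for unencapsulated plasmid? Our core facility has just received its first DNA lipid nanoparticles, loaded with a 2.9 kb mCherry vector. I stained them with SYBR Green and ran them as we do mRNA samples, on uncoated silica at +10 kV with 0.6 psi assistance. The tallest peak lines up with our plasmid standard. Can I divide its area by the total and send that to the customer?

No, because that peak contains particles too. Dye apparently reaches their cargo, and at pH 8 their mobility is close to that of plasmid. Integrating it inflates free DNA, however well the same program works for mRNA.

To pull them apart, suppress electroosmotic flow with a one-minute dynamic neutral coating rinse in place of NaOH, then **switch to −10 kV, keeping 0.6 psi forward**. Use 25 mM Tris at pH 8.0 with 1:10,000 dye. In a 50 µm, 40 cm capillary with detection at 30 cm, the peak you want comes at roughly 2–3 minutes. Particles follow from about 4 minutes.

The approach has little testing across plasmids, so confirm that added vector increases this peak proportionally. Ten minutes in propanol before staining should also transfer signal there. Try 10–50% and choose a level where release stops rising.

Even then, avoid dividing by total area, since packaged DNA fluoresces less. Obtain dilution-corrected concentrations from matrix-matched standards, and send the customer 100 × free concentration (intact) / total concentration (disrupted).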